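To learn whether blood stem cells need a signal, researchers inhibit it and count the cells. Drugs that dampen interferon signalling curb expansion in a medium based on synthetic polymer, yet appear useless in one containing albumin. Inflammatory molecules released there possibly replace the signal, although albumin might also bind the drug.

The wider concern is that an inhibitor reveals only the loss that a cell and its surroundings cannot make good.

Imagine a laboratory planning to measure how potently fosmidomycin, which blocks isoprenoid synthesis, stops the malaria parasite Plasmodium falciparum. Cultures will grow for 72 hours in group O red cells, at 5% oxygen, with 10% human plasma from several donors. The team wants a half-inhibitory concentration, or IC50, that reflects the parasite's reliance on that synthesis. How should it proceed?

Once again a drug cuts an internal supply in cells bathed in a complex fluid. Where stem cells may borrow a signal, the parasite is known to borrow raw material, salvaging lipids called prenols. A single curve in plasma would thus understate its reliance on synthesis.

As little as 10% plasma blunts fosmidomycin, probably by providing geranylgeraniol, and stripping out its lipids lowers the IC50 about threefold. The team should divide each donor's plasma, delipidate half and remove the solvent by dialysis. That medium then needs 30 µM each of palmitate and oleate, plus 6 µM cholesterol. The pairs should run together, with the delipidated series centred threefold lower, and both values should be reported. Neither stripped plasma nor lipid-rich albumin medium abolishes salvage, so a baseline without it calls for parasites lacking the salvage enzyme, prenol kinase.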